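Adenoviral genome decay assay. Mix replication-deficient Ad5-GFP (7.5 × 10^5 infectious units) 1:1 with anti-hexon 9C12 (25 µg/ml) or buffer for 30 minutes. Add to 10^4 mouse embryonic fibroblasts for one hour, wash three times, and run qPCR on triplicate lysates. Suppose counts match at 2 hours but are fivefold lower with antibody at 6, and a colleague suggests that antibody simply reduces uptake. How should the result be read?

The matching 2-hour counts are the key observation. They come after three washes and an hour without free inoculum, so they show how much virus each set of cells acquired. For reduced uptake to explain a fivefold gap at 6 hours, a similar gap should already be present at 2, and there is none.

Since qPCR also counts surface-bound particles, could coated virus be stuck outside and detach later? About 80% of the signal would have to behave that way. Bound Ad5 normally internalises within tens of minutes at 37 °C, using fibre and penton base, and 9C12 binds hexon and leaves entry intact. Reduced uptake is therefore not a credible explanation.

The result indicates antibody-dependent loss of viral genomes after entry. The cells took up comparable amounts, and by 6 hours those given coated virus retained only a fifth as many genomes as controls. This fits the known action of 9C12, which recruits cytosolic TRIM21, leading to proteasomal destruction of the capsid and exposure of its DNA to degradation.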